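A cleavage assay is supposed to tell you which protease cuts a protein. Run at the usual near-neutral pH, however, it can suggest that caspase-8 hardly touches gasdermin E, a cell-death protein. At the mild acidity of stressed cells, cutting improves markedly, by an unknown mechanism.

Antibody testing has a similar trap. An antibody given time to bind on ice can inhibit human BAK, another cell-death protein, and miss mouse BAK, whose site may be slower to open. Warming reveals the inhibition. Both assays can pass their controls while a routine setting puts one contender at a disadvantage.

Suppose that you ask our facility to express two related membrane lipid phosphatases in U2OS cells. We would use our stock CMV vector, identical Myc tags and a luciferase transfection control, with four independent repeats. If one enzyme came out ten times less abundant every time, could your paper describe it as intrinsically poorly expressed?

Our stock vector is a routine setting, just like that pH or temperature, and your weaker enzyme could be the contender it disadvantages. Luciferase reports delivery and repeats report consistency, so neither would stop you from mistaking a poor pairing for a property of the protein.

You could say only that it accumulated less from this named vector in these cells. Putting both genes in one backbone does not ensure that it affects them equally, and even a large difference may be gone in another. Interaction between the 5′ untranslated region and coding sequence is a possible reason, and how often this happens is unknown. Before claiming more, or booking turnover experiments, request both genes in a second vector with a different 5′ untranslated region. We will preserve tags and Kozak sequences, run two preparations of each construct together, and check whether the tenfold ratio holds.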